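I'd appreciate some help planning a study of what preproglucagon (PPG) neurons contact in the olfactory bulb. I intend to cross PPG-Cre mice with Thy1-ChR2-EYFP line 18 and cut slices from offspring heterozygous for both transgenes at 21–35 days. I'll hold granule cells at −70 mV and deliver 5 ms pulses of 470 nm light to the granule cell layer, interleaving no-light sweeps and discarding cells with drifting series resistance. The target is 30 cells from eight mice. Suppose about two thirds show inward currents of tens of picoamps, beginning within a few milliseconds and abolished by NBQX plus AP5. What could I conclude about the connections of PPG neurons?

The interpretation depends on which cells contain channelrhodopsin. In Thy1-ChR2-EYFP line 18, the Thy1 promoter drives expression directly. There is no loxP-flanked stop cassette or inverted reading frame for Cre to act on, so crossing it with PPG-Cre does nothing to restrict the opsin to PPG neurons. Offspring will have the ordinary line 18 pattern whether or not they inherit Cre.

That would matter little only if the other expressing cells provided negligible input to granule cells. Here the opposite holds. The line expresses in mitral cells, which are a major source of glutamatergic input to granule cells and whose axons and collaterals run through the illuminated layer. Opsin-bearing cortical feedback axons may contribute too, since severed terminals can still release transmitter in slices. These inputs could readily account for the whole result, including its short latency, its amplitude and the high proportion of responding cells.

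The planned checks cannot separate these sources. No-light sweeps establish that the currents depend on light, and stable series resistance supports the recording quality. Block by NBQX and AP5 shows that the currents are glutamatergic synaptic responses rather than direct photocurrents, but does not identify the presynaptic cell. Cre-negative littermates carrying the Thy1 transgene would be expected to respond in the same way.

The result would therefore show only that granule cells receive glutamatergic input from Thy1-ChR2-expressing neurons, and would support no conclusion about PPG connections. The cross should be changed to PPG-Cre with a Cre-dependent line such as Ai32, or a Cre-dependent ChR2 virus should be injected into the bulb. Expression should then be confirmed in PPG cells, with Cre-negative animals showing no response. Currents that are abolished by TTX and restored by adding 4-AP would then support a monosynaptic connection.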